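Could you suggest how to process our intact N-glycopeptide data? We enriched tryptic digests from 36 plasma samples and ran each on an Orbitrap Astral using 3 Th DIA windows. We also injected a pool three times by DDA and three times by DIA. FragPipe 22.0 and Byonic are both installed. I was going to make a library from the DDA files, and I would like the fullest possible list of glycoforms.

Make your list by searching the DIA files directly in Byonic, which works out precursor mass and charge from MS1. Your intended library would probably lose close to half its identifications, because FragPipe 22.0's default glyco-N-DIA workflow exports only glycans with UniMod identifiers. Further DDA injections would meet the same filter.

Set two precursors per scan, 10 ppm precursor tolerance and 20 ppm fragment tolerance. Filter each file to a 1% false discovery rate, and require repeat detection for the pool. I would skip the MSFragger alternatives. Expect roughly a quarter of the depth through DIA-Umpire, and almost nothing from labeling DIA files as DDA.

Byonic's error control applies to peptides, so inspect Y ions and monoisotopic peaks for any glycoform that matters to you.

Should you later quantify with a library, first divide its unique peptide-glycan pairs by those accepted in the DDA search. If pairs are missing, say that quantification covers a subset. This ranking of searches rests on limited evidence, which you can check using your pool.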